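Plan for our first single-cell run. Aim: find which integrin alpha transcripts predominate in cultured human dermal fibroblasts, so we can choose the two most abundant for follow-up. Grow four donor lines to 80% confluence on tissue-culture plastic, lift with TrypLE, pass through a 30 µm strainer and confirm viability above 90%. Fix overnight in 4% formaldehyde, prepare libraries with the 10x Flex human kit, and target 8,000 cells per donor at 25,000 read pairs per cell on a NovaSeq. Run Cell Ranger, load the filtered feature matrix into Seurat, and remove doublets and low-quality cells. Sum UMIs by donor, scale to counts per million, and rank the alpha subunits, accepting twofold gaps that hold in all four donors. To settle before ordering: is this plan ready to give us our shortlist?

Ranking integrin subunits requires a transcript of one gene to have about the same chance of being counted as a transcript of another. Several steps could disturb that relationship.

TrypLE can cleave surface proteins, but the measurement is RNA, and a brief lift followed by fixation should barely change established integrin messages. The strainer could remove some large cells, although most rounded fibroblasts should pass. Overnight formaldehyde fixation is compatible with Flex. Culture on plastic shapes integrin expression, but cultured cells are the stated subject. Summing 8,000 cells per donor should also overcome sparse detection for abundant subunits.

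The difficulty arises when RNA becomes a countable molecule. Flex detects transcripts through pairs of probes that must hybridize and be ligated, so its UMIs count ligated probes. Yield depends on the number of probe pairs for each gene, their sequences, the accessibility of their targets in fixed RNA, and the isoforms they cover. Cell Ranger also excludes certain probes by default, including those with predicted off-target binding, so a gene can be underrepresented or absent from the filtered matrix. These effects largely cancel when one gene is compared across samples, but they remain when different genes are compared.

Scaling to counts per million divides every subunit by the same total and leaves that bias untouched. Differences in detection efficiency could plausibly exceed twofold, and they would recur in all four donors because the probes are identical. Checking probe coverage would expose omissions, but dividing by probe number would not correct unequal hybridization.

As written, the plan carries a real risk of shortlisting the two best-detected subunits instead of the two most abundant. The bias is near certain, although whether it would change the top two is unknown. Make one change before ordering: use conventional bulk RNA sequencing of the four lines, ranking length-corrected transcripts per million with the same twofold rule. The planned analysis already pools cells by donor, so this sacrifices nothing the shortlist needs.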